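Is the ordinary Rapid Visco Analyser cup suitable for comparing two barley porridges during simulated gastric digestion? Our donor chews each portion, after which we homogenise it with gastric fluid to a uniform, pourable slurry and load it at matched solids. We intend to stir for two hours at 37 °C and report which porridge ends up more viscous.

Yes, use the ordinary cup and standard paddle. A smooth cup causes trouble when a chewed bolus goes in as a cohesive lump, because the paddle can carry it around without mixing it. Thin wall baffles then give the lump something to break against. You homogenise before loading, so there is no lump left and the paddle is already stirring a representative sample. Hold speed, temperature, pH and solids constant, run each porridge in triplicate in random order, and compare the final apparent viscosities as you planned.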